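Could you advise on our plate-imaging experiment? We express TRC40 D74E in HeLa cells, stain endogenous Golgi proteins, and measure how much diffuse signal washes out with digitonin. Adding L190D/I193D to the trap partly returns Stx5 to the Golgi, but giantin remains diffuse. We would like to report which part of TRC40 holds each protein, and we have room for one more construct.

Use that space for D74E/L190K/I193K. Diffuse giantin does not establish binding outside the groove, because aspartates can alter what the groove accepts. They release ordinary clients, even those with backup routes, yet retain golgins with a central transmembrane histidine, as giantin has. Check your other anchors for that residue. Compare washout across all three traps at matched expression. Release only by lysines suggests charge-sensitive groove binding, whereas persistence with both mutants suggests another mode. Confirm by co-immunoprecipitation. The electrostatic explanation is unproven, so also mutate the histidine.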